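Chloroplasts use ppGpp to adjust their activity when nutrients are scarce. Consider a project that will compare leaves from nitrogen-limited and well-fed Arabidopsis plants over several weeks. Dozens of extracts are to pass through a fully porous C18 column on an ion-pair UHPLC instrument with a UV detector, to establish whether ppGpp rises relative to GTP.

With E. coli extracts, at least one core-shell C18 splits ppGpp after 30–50 runs, mimicking wear. Routine washing with 50 mM EDTA at pH 8.0 restores its shape, but reliable quantification still requires separate anion exchange.

Leaves and other packings may behave differently, so inject fresh ppGpp standard every tenth run. If it deforms, try that wash before replacing anything, checking pH tolerance and rinsing with mostly water before and afterwards. Pilot anion exchange with spiked and unspiked leaf extracts, and adopt it only if native ppGpp is measurable.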